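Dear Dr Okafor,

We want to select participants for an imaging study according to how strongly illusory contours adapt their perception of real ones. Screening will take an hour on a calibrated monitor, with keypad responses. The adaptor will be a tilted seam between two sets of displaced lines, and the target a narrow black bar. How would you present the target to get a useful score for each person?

Dear Sam,

A score like this spans two displays, so it can pick up differences between them that you never meant to study. In particular, aftereffects fade when the pattern behind the target changes, possibly because adaptation is selective for context as well as orientation.

Your seam exists only within a field of lines. With an empty field at test, scores may bunch around zero, so that you rank people largely by noise and reject suitable participants.

Present the target among lines like those forming the seam, since matching mean luminance alone won't protect transfer. Carry over their orientation, width, spacing and luminance, remove the displacement, and draw them midway between the adaptor's lines, behind the bar. Score each person as adapted minus unadapted subjective vertical on that background, which cancels any additive bias from the lines. Before screening, run a pilot with gray and orthogonal-line comparisons, each with its own baseline, and repeat it to check that the matched scores are stable enough to select on.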